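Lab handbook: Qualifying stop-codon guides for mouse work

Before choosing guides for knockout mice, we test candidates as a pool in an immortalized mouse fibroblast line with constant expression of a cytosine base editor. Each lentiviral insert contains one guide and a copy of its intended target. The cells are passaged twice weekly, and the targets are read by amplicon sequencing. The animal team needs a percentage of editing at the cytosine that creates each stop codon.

1. Start at least two independent infections at about 800 cells per construct. Repeated samples of one culture do not count as replicates.
2. Take the principal pellets on days 10, 14 and 17. This step matters most. Although edits never revert, their measured frequency and reproducibility can slip from around three weeks. Poorly editing cells may take over, which large cultures cannot prevent.
3. Sample days 3, 6, 21 and 27 as well. Our timing is borrowed from one human line and needs confirming in fibroblasts.
4. Require 100 reads per guide in each compared sample, since sparse counts are noisy.
5. Chart mean editing at positions 4–8, along with correlations between replicates and between days. Accept consecutive, concordant days near the peak. Omit later days if editing or agreement drops, because they would depress estimates and add noise.
6. Pool accepted days within each infection as summed edited reads / summed total reads per cytosine. This reduces sampling error.
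7. Inspect correlation and mean squared differences before combining infections, because correlation alone can conceal absolute gaps.
8. Divide by each guide's correctly paired fraction, obtained from early joint sequencing of guide and target. Recombination otherwise makes guides look weaker.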